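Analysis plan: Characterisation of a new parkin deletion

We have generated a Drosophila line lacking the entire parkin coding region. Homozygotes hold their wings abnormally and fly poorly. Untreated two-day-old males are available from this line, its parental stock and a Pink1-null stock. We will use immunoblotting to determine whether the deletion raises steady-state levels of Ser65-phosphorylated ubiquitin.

The primary measurement will be made in detergent extracts of entire flies. Crude mitochondrial isolation would push the result towards no effect, because the modification accumulates on swollen, damaged organelles that probably sediment abnormally. No material will therefore be discarded until membranes have been solubilised.

Each replicate will comprise 15 flies, bead-beaten in 180 µL of chilled RIPA containing protease and phosphatase inhibitors. Extracts will rest on ice for 10 minutes before successive 5-minute and 10-minute spins at 21,000 × g. Each lane will receive 30 µg of supernatant protein.

The outcome will be pS65-Ub lane intensity divided by total-protein stain intensity, excluding bands that persist in Pink1 nulls. We will report the difference between genotypes, since a nearly blank parental lane makes fold changes unstable. Such a lane will be described as below detection.

Any later use of fractions will require blotting every pellet and supernatant beside total extract for each genotype. Enrichment will be accepted only if it retains the genotype difference. ATP5A recovery will not suffice, as the damaged organelles are depleted of it.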